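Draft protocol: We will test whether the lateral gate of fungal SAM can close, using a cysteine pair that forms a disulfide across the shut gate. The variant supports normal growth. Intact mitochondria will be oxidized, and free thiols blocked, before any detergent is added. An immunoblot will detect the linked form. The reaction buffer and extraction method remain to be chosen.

Comments: Normal growth allays the obvious concern that the cysteines disable the complex. Studying shape in a protein that will be extracted raises another issue, because liberated copies can stick together unnaturally. Detergent-solubilized SAM forms inverted, open-gated dimers, which is why 200 mM arginine helps when purifying single copies.

That pairing requires freedom to turn over. Here the membrane holds every copy upright until the chemistry is finished, so ordinary buffers will do.

1. Suspend mitochondria in 250 mM sucrose and 10 mM MOPS pH 7.2.
2. Oxidize, then block with N-ethylmaleimide.
3. Pellet and dissolve in nonreducing SDS sample buffer.
4. Blot beside a reduced aliquot, looking for a mobility shift that reduction removes.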